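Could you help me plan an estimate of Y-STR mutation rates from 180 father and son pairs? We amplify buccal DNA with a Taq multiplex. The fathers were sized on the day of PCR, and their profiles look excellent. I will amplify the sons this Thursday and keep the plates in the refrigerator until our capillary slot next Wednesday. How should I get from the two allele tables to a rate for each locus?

Freeze the sons' plates at −20°C as soon as cycling ends. Even at 4°C, leftover Taq can add a second untemplated base to A-tailed product. The resulting peak, one base too long, can eventually replace the true allele and pass for a mutation. Extra enzyme or a longer final extension encourages this.

Assays differ in susceptibility, so get a few sons sized on Thursday as references. Thaw the plates just before loading, and reamplify any discordant pair for immediate sizing. Then divide confirmed mutations by the pairs typed at each locus.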